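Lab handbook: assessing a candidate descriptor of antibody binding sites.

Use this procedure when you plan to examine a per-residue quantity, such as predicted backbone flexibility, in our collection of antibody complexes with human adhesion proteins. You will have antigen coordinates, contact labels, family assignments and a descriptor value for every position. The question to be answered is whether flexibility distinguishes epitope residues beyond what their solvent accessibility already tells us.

Removing buried residues from a background causes trouble when a table of amino acid propensities is summed spatially to rank a whole antigen, because all-residue AUC falls. Here the question is what a descriptor adds beyond accessibility, so the customary exposure-matched comparison is correct.

1. Calculate relative solvent accessibility with the antibody removed. Leaving it in place would make the contacted residues appear buried and spoil the matching.

2. Label epitopes using one contact rule, and exclude other known epitopes from the control pool. A residue bound by a second antibody is a misleading negative.

3. Pair each epitope residue with a non-epitope residue of similar accessibility from the same antigen. Set the tolerance before looking at flexibility. Core residues tend to be rigid, so an unmatched pool could make flexibility look informative merely through its association with exposure.

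4. Compare the accessibility distributions of the two groups, and tighten the matching if they differ. Any remaining imbalance can pass for an effect of the descriptor. Record epitope residues that lack a partner, since the conclusion will not cover them. It is fine for most core residues to go unused.

5. Subtract each control's flexibility from that of its epitope partner. Average these differences within antigens and then within families, so that a frequently crystallised protein cannot dominate.

6. Obtain a confidence interval by resampling whole families. Neighbouring residues and homologous proteins are not independent, and treating them as independent would exaggerate your precision.

7. Interpret the estimate as an association at comparable exposure. An interval that excludes zero supports such an association, without showing that flexibility causes binding. Report the matched difference and its interval as the primary result.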